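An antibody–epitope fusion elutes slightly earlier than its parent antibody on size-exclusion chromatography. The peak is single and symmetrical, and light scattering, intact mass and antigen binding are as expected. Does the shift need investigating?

No, a slightly earlier peak is expected. Size exclusion separates by hydrodynamic size, and an exposed, flexible epitope and linker can enlarge an antibody more than their mass suggests.

The symmetrical peak and expected light scattering argue against aggregation, while intact mass and binding show that you have the intended, functional molecule. Record this elution volume as the fusion's own reference for future batches and carry on with your experiments.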